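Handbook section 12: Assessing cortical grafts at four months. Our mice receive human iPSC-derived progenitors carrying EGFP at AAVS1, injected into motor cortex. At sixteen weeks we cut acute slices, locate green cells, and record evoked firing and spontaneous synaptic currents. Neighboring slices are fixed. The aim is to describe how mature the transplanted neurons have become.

1. Count how many human neurons you could have targeted. Select cells positive for human nuclear antigen and NeuN with green hidden, then score native EGFP against live-slice visibility. Even AAVS1 reporters can be silenced as neurons differentiate.
2. Compare their visibility with that of DCX-positive human cells. If mature cells are darker, patching green ones may understate maturity and connectivity.
3. Patch and dye-fill dark cells, confirming human origin afterward. Evidence for the bias is limited, and this tests it directly.
4. Label green-only results "reporter-positive cells", because the other neurons went unsampled.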